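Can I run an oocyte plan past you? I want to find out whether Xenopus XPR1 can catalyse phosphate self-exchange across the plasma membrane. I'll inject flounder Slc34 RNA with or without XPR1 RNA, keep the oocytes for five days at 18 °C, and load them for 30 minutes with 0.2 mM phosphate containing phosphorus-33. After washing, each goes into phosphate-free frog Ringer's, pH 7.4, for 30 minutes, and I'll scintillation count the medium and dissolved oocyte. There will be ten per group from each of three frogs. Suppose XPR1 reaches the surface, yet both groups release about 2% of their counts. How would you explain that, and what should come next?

That result would leave self-exchange untested, because your efflux medium contains no phosphate to exchange. Repeat the efflux step with unlabelled phosphate outside.

An obligatory exchanger moves labelled phosphate out only when another phosphate comes in, so fully functional XPR1 could give the same 2% as the controls. The little phosphate leaking from an oocyte is diluted far too much to substitute. Your result would show only that XPR1 adds no detectable export into phosphate-free medium. The pH is an unlikely explanation, since 7.4 is physiological for these cells.

Load as before, then divide both groups among 0, 1 and 10 mM external phosphate, holding pH and osmolarity constant and lowering calcium equally throughout to avoid precipitation. Sample several times over an hour. Replace sodium with choline during efflux to limit Slc34 transport, and keep the Slc34-only controls at every concentration.

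Release that rises with external phosphate specifically in XPR1 oocytes would support self-exchange. If it stays flat despite good loading, you would then have meaningful evidence against exchange under these conditions.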